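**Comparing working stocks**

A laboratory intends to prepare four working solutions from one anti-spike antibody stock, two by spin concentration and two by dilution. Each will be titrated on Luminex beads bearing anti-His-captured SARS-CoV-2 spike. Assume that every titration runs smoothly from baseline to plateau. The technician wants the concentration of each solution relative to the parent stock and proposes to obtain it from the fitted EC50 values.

EC50 ranks antibody levels poorly when plasma from different infected people is tested on these beads, probably because it ignores their widely differing plateau heights. These solutions, however, all contain the same antibody. Only concentration differs, so their curves share a plateau and shift sideways, and EC50 measures that shift directly.

Titrate the parent alongside them and express each EC50 as a dilution factor. Divide each solution's value by the parent's: a midpoint at 1/6,000 against the parent's 1/2,000 means three times the concentration. Use the EC50 ratios as proposed.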